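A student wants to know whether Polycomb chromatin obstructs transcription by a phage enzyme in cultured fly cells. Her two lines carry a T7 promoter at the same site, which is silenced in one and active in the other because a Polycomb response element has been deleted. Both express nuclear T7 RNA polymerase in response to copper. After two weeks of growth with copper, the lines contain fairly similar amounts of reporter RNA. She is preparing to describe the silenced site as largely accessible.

**1. How can such similar RNA levels come about?**

The chromatin may never have been much of a barrier, or it may have been a strong barrier that leaked over many divisions. One late harvest cannot separate these possibilities. In budding yeast, lengthy exposure to T7 polymerase can shrink apparent repression from over a hundredfold to just a few-fold. The enzyme may take advantage of transient openings, perhaps at replication, but the mechanism is unsettled.

**2. What experiment should she do next?**

Above all, she should look soon after the polymerase first appears. She should thaw cells that have never received added copper, grow three independent cultures of each line, and save an uninduced sample. She should then add copper and collect at 0.5, 1, 2, 4 and 8 hours, adding later harvests if induction is slow. Cell density should stay comparable, and each harvest should provide separate snap-frozen pellets for RNA and protein.

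Next, she should run RT-qPCR on random-primed total RNA, because T7 transcripts may lack poly(A) tails. At each time, protection equals the reporter-to-reference ratio in the active line divided by that in the silenced line. She should quote the value, with its time, from an early point when the active line is strongly induced.

She also needs polymerase immunoblots throughout to verify matched induction, cells without the enzyme to measure host transcription, and dilutions of active-line RNA to find her detection limit. An undetectable silenced signal gives only a minimum for protection.

**3. What could she then conclude?**

A large early ratio that later declines would indicate protection followed by escape, though it would not reveal whether binding or a later step was blocked. A small ratio throughout would support her original description. The yeast evidence comes from one locus, so her own time course must decide whether Polycomb behaves similarly.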